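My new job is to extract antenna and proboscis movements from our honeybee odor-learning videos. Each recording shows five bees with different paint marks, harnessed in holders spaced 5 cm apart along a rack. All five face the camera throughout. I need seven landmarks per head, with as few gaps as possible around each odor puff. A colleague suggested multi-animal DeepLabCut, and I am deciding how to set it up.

Tracks like these come from detecting landmarks, grouping them into animals and linking those animals between frames. Grouping loses points when bodies overlap, which is when a single-animal project with separately named parts for each marked individual can help. My bees are fixed 5 cm apart, so even their antennae cannot meet, and I have no crowding to work around.

I'll go ahead with `multianimal=True`, five individuals and seven shared landmarks. I'll label varied antenna and proboscis positions, train, and check against held-out hand labels as usual.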